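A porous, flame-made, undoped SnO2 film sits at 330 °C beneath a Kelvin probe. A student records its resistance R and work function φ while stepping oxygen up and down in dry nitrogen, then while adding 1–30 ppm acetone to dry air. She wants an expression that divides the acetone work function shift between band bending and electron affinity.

With the bulk unchanged, Δφ = qΔVs + Δχ, the sum of band-bending and affinity changes. Electrons cross intergrain barriers, so Δln R = qΔVs/(mkT). If oxygen changes only band bending, plotting ln R against φ gives the slope 1/(m_ref·kT).

That premise can fail on flame-made, undoped γ-WO3, possibly through molecular oxygen adsorption. This film is SnO2, which shows classical band bending in dry oxygen, so the usual calibration applies.

Fit the oxygen line for m_ref, taking kT = 52 meV. For each acetone step, substitution gives qΔVs = m_ref·kT·ln(R/R_air), and Δχ = Δφ − qΔVs.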